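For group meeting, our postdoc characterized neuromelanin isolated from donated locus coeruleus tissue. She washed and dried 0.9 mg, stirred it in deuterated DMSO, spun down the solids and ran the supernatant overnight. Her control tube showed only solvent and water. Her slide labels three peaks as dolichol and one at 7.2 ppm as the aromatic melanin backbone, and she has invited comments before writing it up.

The backbone label is the one to remove. Melanin itself is so poor in protons that it is effectively invisible here, whereas a loosely retained compound can give a convincing aromatic line. Her control tests the solvent but says nothing about what the solids brought along. Because so little pigment dissolves, even a trace stands out. About 5% is the working estimate, though it comes from a single brain region and hers may differ.

The deciding material is at the bottom of her centrifuge tube. She should cover it with 0.7 mL of new DMSO-d6 and stir very slowly for two days, with no need for ultrasound. After spinning, she should repeat her long acquisition with water suppression, keeping settings constant through two or three such rounds. The 7.2 ppm line is expected to fade away while dolichol keeps appearing.

She should then collect a diffusion-ordered spectrum and query any resonance with a higher diffusion coefficient than dolichol's at 5.1 ppm. Only signals that pass both checks belong on the slide as pigment components.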